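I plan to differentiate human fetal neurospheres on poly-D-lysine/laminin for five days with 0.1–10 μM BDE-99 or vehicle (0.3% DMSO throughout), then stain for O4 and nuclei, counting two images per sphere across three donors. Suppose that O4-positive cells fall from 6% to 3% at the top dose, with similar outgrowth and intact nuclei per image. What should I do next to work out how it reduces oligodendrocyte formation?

I first want to know what else separates the treated wells from the controls. DMSO is matched, so its effects should largely cancel. General toxicity could lower the count, but toxicity severe enough to halve it should also reduce outgrowth or intact nuclei, and both are preserved. I would set that aside.

Could the imaged fields differ? Oligodendrocytes are unevenly distributed across the outgrowth, so sampling errors would not cancel if treatment changed its extent. With similar migration and density, and consistently placed images, a twofold bias seems unlikely.

Selective loss within the lineage is a different matter. Losing three cells in a hundred would be invisible in total nuclei. That leaves the reduction real, but makes survival one of the mechanisms I need to distinguish.

I would accept this as a selective reduction in O4-positive cells and next locate the affected step. I would sample days 1, 3 and 5 at 10 μM and a lower dose, staining for OLIG2, PDGFRα and O4, with EdU and cleaved caspase-3, and compare early with late exposure. Fewer precursors without extra death would suggest impaired specification or proliferation, persisting precursors with few O4-positive cells would suggest blocked differentiation, and dying lineage cells would indicate poor survival. Since thyroid hormone disruption is a plausible route, I would then cross BDE-99 with a T3 dose series and measure a responsive gene such as KLF9 or HR. I would include T3 alone, because it can raise oligodendrocyte numbers independently and mimic a rescue.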